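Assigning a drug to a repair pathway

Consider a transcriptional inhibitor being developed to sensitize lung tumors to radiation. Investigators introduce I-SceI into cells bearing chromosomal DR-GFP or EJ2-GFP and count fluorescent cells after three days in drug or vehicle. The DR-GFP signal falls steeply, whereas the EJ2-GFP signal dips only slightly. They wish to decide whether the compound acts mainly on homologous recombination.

Total fluorescence includes anything the drug induces without the nuclease, so strong inhibition can appear slight. Each drug and reporter pairing therefore requires no-nuclease controls, with drug and vehicle matched to the main experiment in dose and duration. The artifact is sparsely documented and should never simply be assumed.

Stable background justifies the usual comparison. A rise that is appreciable beside the nuclease-induced signal confounds it. Repair should then be remeasured using pre-cut, non-replicating plasmids, dividing transfection-normalized cut signal by intact-reporter signal for each treatment. Because plasmids lack native chromatin and replication, they provide only supporting evidence about chromosomal repair.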